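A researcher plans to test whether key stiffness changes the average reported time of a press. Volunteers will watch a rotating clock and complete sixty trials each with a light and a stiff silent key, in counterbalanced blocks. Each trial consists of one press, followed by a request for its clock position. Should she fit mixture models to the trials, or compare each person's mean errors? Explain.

**Model answer.** A difference between averages can mislead when they blend distinct sorts of response, because a large jump in a few resembles a modest change in all. Clock tasks invite this when an action produces a delayed tone. Occasionally timing the tone in place of the action moves the mean by about the mistake rate times the delay, mimicking binding. Such experiments need individual false-report fits, compared with null and causal-inference models.

That artifact requires a second event whose time could be reported. These trials contain only a press, so there is no outcome to confuse with it, and no outcome distribution to put in the mixture.

She should compare means. For each volunteer, she should average reported minus actual press time for each key, subtract the light-key value from the stiff-key value, and test those differences across volunteers.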